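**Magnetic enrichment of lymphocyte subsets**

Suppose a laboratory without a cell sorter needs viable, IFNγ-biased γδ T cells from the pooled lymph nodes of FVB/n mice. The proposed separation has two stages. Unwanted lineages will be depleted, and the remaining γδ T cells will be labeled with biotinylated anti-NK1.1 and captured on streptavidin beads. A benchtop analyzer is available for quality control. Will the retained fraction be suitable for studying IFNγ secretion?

A column retains whatever its antibody binds, so it inherits any strain dependence of that antibody. In C57BL/6J, the NK1.1 clone PK136 preferentially labels CD27⁺ γδ T cells, which lean toward IFNγ. In FVB/n, it preferentially labels CD27⁻ cells, which lean toward IL-17. This pattern is known from lung and lymph node staining in young adult females of one colony. Beads should be expected to follow it and concentrate the unwanted subset.

Choose the capture antibody on the analyzer first. Treat an aliquot with PMA, ionomycin and brefeldin A for three hours, then stain for NK1.1, CD27, IFNγ and IL-17A. Run unstimulated and C57BL/6J cells alongside it. Within live CD3⁺ TCRδ⁺ events, a useful marker must raise the proportion of IFNγ producers and lower that of IL-17A producers relative to the whole gate.

CD27 is the first alternative to try, though the purity and yield it gives in FVB/n remain to be established. If it qualifies, capture with anti-CD27, omit NK1.1 selection, and repeat the cytokine stain on a portion of the retained cells.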